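A hasty reader takes dim antibody staining in old mouse marrow cultures as evidence of other blood lineages. But mast cells accumulate there and bind antibodies indiscriminately, probably through their granules. A tube without those antibodies cannot show this.

Similarly, a gene-silencing RNA hairpin can activate the energy sensor AMPK in fly neurons even with no target, possibly by engaging the silencing machinery. Against hairpin-free flies, this looks gene-specific.

Both controls omit a whole agent, so its generic effects pass for specific ones.

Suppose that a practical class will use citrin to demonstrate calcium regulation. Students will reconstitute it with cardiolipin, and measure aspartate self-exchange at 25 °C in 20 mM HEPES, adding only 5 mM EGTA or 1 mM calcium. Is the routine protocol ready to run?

Match the parts:

| Case | Agent omitted | Generic effect |
|---|---|---|
| Marrow | Antibodies | Sticking |
| Fly | Hairpin | AMPK activation |
| Class | Calcium | Countering lipid charge |

It is not ready. In low salt, EGTA alone can abolish transport, apparently by destabilising anionic membranes, so students would mistake rescue for regulation.

Because this generic effect is needed for the assay, supply it throughout. Reconstitute with 5 mM EGTA and about 3 mM MgCl₂, and keep about 1.5 mM free magnesium in both conditions. Include citrin lacking its calcium-binding domain, since any response it shares cannot come from that domain. Rewrite the expected answer too, because with magnesium present citrin is equally active with or without calcium.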